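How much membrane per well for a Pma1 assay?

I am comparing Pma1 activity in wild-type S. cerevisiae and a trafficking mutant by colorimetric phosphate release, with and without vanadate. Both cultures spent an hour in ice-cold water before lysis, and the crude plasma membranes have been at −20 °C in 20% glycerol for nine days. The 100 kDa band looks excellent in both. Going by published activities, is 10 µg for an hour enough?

That hour in water, followed by freezing, may have left no measurable Pma1, however good the band looks. Starvation removes around four fifths of the activity, and frozen storage roughly halves it again despite glycerol. Whatever vanadate still inhibits may all be background.

Regrow both strains, harvest without starving and assay 10 µg the same day. Use uninhibited, 400 µM vanadate and 40 µM oligomycin wells. Provided neither strain carries an oligomycin-resistant transporter, Pma1 equals vanadate-sensitive minus oligomycin-sensitive activity. Those loss estimates come from narrow conditions, so test your old membranes alongside.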